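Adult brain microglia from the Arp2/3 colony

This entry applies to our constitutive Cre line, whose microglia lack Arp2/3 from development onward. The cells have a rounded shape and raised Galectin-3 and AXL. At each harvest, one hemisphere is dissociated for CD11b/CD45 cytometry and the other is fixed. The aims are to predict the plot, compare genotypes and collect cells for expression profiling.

Steps 1 and 2 matter most, because cells excluded at the sorter cannot be recovered in analysis.

1. Expect CD45-low cells that may divide into CD11b-high and markedly CD11b-low populations. Inflammation suggests a joint rise in both markers, but these cells can gain activation markers while unevenly losing identity markers. Predict higher CD45 only with independent evidence.

2. Set the CD11b threshold last. Gate live, single, CD45-positive events, exclude CD3, CD19, Ly6C and Ly6G, and examine all CD11b intensities against a fluorescence-minus-one control. An early CD11b-bright gate can discard microglia. Requiring P2RY12 or TMEM119 carries the same risk.

3. Gate any split within the CD45-low band. Record low/(low + high) per mouse and the intensity of both markers per gate. One median hides two populations, and the label CD45-low can hide a modest increase.

4. Collect both populations, when present, for bulk sequencing. For single-cell work, collect all CD45-positive cells and assign identities from the data. This retains the Itgam-reduced cells, which are high in Apoe and Ms4a7 and especially low in homeostatic genes.

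5. Co-stain the fixed hemisphere for CD11b, IBA1 and PU.1, because intact tissue avoids dissociation artifacts. Confirm IBA1 against PU.1-positive nuclei in each genotype, and use parenchymal PU.1-positive cells if it proves unreliable. Score CD11b within that reference population, since CD11b cannot reveal cells that have lost it. Most cells may lack staining, but this does not predict the flow fraction, as the assays differ in sensitivity.

6. Process Cre-only controls alongside mutants, so that effects of Cre are not attributed to the deletion.

Support for the split is limited to one model, so verify it in our animals. Do not carry the expectation over to adult deletion, acute inhibition, infection, injury or amyloid disease. CD45 often rises in the last three.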